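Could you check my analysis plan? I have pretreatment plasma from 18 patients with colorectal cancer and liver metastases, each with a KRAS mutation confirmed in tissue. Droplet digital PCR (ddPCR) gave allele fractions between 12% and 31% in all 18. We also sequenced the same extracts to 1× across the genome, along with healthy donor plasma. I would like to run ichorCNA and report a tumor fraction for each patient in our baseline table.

A standard ichorCNA run will serve you well.

Extra calibration matters when ddPCR finds little or no mutation. A negative result at one locus can then conceal substantial tumor DNA, while ichorCNA, in some labs, levels off near 5% however little is present. Separating those possibilities requires measuring the local floor with healthy and known low-burden samples. Your lowest allele fraction, however, is 12%, which implies a tumor fraction of about 24% for a heterozygous mutation in a diploid region. You have no negatives to explain and nothing close to such a floor.

1. Align the reads, remove duplicates and poorly mapped reads, and count the rest in 1 Mb bins.
2. Build a normal reference panel from the donors, processed in the same way, to reduce recurring technical variation in coverage.
3. Run ichorCNA with GC and mappability correction and the usual range of starting values for normal fraction and ploidy. You do not need low-purity settings.
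4. Inspect each genome-wide plot to confirm that the fitted copy number states follow the visible gains and losses. Where two solutions have similar likelihoods, review their ploidies before choosing.
5. Compare each estimate with twice the ddPCR allele fraction, which here spans 24% to 62%. Expect only rough agreement, since gain of the mutant allele or loss of the normal one changes that relationship. A tumor with few copy number changes may also read low.
6. Enter the tumor fraction, fitted ploidy and KRAS allele fraction in your table, with the software version and settings in a footnote.

Once the plots pass that ordinary review, you can report the estimates as they stand.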